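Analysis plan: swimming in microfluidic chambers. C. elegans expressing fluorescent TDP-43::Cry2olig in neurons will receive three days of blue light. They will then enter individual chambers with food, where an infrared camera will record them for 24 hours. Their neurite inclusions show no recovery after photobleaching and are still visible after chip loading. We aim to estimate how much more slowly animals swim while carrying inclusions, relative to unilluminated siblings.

We will not pool the whole recording. Inclusions immobile after six dark hours can dissolve around twelve, with fluorescence eventually becoming mainly nuclear. Because laboratories report mixed results, we will measure the lifetime ourselves.

Separate cohorts will be imaged at 0, 1, 6, 12, 16 and 24 hours, since imaging can reactivate Cry2olig. We will count inclusions per 20 micrometers of neurite, subtract age-matched unilluminated counts, and divide by the starting difference. The primary analysis will cover only hours when this fraction stays near one. Later footage will be analyzed as recovery.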